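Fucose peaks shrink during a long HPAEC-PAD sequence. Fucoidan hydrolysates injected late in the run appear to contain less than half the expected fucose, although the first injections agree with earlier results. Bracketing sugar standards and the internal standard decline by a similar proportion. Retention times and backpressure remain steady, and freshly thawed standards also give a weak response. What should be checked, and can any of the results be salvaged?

The detector is losing sensitivity, most likely through fouling of the gold working electrode. Weak fresh standards argue against sample degradation, and steady retention argues against the column.

Replace a disposable electrode, or polish a conventional one, then equilibrate and rerun a standard. If the response stays low, check the reference electrode in pH 7 buffer and confirm that the waveform includes a cleaning step. If both are fine, check for autosampler underdelivery by weighing a vial across several injections.

Results are probably salvageable where bracketing standards show a constant fucose to internal standard ratio, within about 5 to 10%, and peaks remain above the quantitation limit. Recalculate using those ratios and confirm by reinjecting a few late samples. Next time, dilute hydrolysates further and run standards every six to eight injections.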